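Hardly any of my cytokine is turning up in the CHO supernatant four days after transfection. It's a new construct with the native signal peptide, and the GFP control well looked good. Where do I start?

Start with a Western blot of cells and supernatant from the same well, loading equal fractions of each alongside mock-transfected samples and some recombinant cytokine. GFP shows that transfection works, but says nothing about your new construct. My first suspect is poor secretion, and the blot will separate that from the other possibilities.

- If the protein is mostly in the cells, it is probably being poorly processed or retained. Try an Ig kappa or serum albumin signal peptide, joined precisely to the mature protein. If that fails, the problem is more likely folding, so halve the coding DNA and shift to 32 °C the day after transfection.
- If there is little in either fraction but the standard is detected, suspect expression. Sequence the whole plasmid and check the promoter, Kozak context, reading frame and tag. Remove any native 3' UTR, since many cytokine transcripts carry destabilizing elements, and consider codon optimization.
- If the blot shows plenty in the medium, your original assay is missing it. Spike the standard into conditioned medium to check recovery, and run several dilutions. A tag placed ahead of the signal peptide will be cleaved off with it.
- If you see fragments, or more protein on day 2 than day 4, it is being lost after secretion. Harvest earlier and lower the temperature. For heparin-binding cytokines, a brief wash with 0.5 to 1 M NaCl can reveal protein stuck to the cells.

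Check your cytokine's particular requirements before recloning. IL-15 secretes poorly without its receptor alpha chain, and IL-12 p35 and IL-23 p19 need p40, so a signal peptide swap alone may not rescue them.

For the next round, compare the native and two replacement signal peptides in six-well plates, sampling on days 2 and 4. Include a known secreted protein in the same backbone. If all three remain poor, try an Fc or albumin fusion, or move to HEK293 cells.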